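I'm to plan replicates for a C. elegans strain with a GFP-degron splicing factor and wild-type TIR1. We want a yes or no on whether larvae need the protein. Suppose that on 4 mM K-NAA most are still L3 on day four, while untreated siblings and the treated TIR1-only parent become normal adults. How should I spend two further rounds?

Everything would rest on one inducer, and an outcome can depend on which is used. IAA and K-NAA sometimes disagree, inexplicably and regardless of GFP loss, so a negative on just one is unsafe.

But I'd be holding a positive with healthy controls. IAA might stop these larvae earlier, or not at all, and neither result would cancel reproducible arrest on K-NAA. Nobody is asking when the protein is first needed.

Both rounds can stay on 4 mM K-NAA and plain medium, with fresh plates, the parent alongside, and at least 100 synchronized animals per condition scored through day four. If the arrest repeats, the answer is yes.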